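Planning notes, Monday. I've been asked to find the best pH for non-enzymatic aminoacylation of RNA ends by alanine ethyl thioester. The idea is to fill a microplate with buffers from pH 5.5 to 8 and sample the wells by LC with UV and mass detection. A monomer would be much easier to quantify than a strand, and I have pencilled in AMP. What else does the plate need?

It needs a different acceptor first. At pH 6.5, a 5′-phosphate monoester sharply cuts acylation of the diol, yet the end of an RNA strand is acylated readily. Optimising on AMP would mean tuning conditions around a handicap my target lacks. Unprotected adenosine reacts much as the phosphodiesters do, with only a trace going to its 5′-hydroxyl.

My anchor wells will hold 20 mM adenosine and 200 mM thioester, amine unblocked, in 0.5 M MES at pH 6.5. I'll sample after 18–24 hours at room temperature and assign the ester peaks with help from NMR, since mass alone won't distinguish the isomers.

This pattern isn't seen equally in every lab, so matching reactions will contain 20 mM AMP or a short RNA duplex. Nor can I assume it holds across my range. I'll repeat all three at each pH, measured after mixing, and compare both the amount and the position of acylation.

Adenosine goes on the plate. At any pH where it strays well away from the duplex or picks up much 5′-ester, I'll take my numbers from the duplex.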